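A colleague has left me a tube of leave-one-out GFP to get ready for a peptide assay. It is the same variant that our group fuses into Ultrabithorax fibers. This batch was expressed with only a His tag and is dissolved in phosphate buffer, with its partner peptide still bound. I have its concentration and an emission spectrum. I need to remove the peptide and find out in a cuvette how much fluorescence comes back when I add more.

Stripping can cause trouble when this sensor sits in a positively charged material. There, the negative residues bordering the empty pocket seem to attach to the scaffold, and it takes 1.0–1.25 M NaCl during stripping and refolding to keep the site available. My batch is free in solution and has no Ultrabithorax attached. There is no scaffold to block the pocket, so I will use the ordinary procedure.

I will unfold the protein at pH 2.0 and separate out the released peptide while the sample is still acidic, using a size-exclusion column that resolves the two. Then I will refold the sensor by dilution into our normal phosphate buffer at its usual salt concentration.

After spinning out any aggregates, I will divide the sample, add excess peptide to one half and give the other an equal volume of buffer. I will read both until they level off and compare them with untreated protein at the same concentration. A bright blank would send me looking for leftover peptide or sensor oligomers.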